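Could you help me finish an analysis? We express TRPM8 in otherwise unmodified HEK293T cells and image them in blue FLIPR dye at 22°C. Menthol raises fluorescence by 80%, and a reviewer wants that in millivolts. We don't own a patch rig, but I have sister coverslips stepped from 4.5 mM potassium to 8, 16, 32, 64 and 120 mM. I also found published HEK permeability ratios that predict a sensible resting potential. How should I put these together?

Your permeability ratios come from someone else's cells, and a sensible resting potential does not validate the slope they produce. If they overstate Na⁺ and Cl⁻ permeability, the Goldman-Hodgkin-Katz (GHK) equation will pack your steps into too few millivolts, perhaps halving your answer. I would use a Nernst fit and let its slope decide whether you can proceed.

First, confirm that potassium replaced sodium and that dye and quencher stayed constant. Subtract background, take F0 at 4.5 mM, and measure each plateau around 30 seconds after switching.

Second, regress ln(F/F0) on ln(K/4.5) for each preparation, using 16 through 120 mM. Leave out 8 mM, since Nernst behaviour is unreliable below about 10 mM. Let the intercept float and look for curvature. The slope estimates |z|, the size of the dye's apparent charge.

Third, and most importantly, compare that charge with −0.7. This approach can land within about 10% of voltage clamp, but it needs potassium to dominate, and HEK293T cells sometimes depolarise by half the predicted amount or less.

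- A magnitude near 0.6–0.7 supports going ahead.
- A magnitude well below 0.6 could mean your answer is at least twice too large. Borrow a rig and verify the calibration before quoting it, ideally by perforated-patch clamp while imaging.
- A magnitude of 1 or more points to underestimation. If an earlier GHK fit gave that, refit its raw data and recheck. Only if that is impossible should you multiply its voltage changes by |z|/0.7.

Finally, calculate ΔV = (25.4 mV/|z|) × ln(1.8), assuming your 80% is background-subtracted. If |z| were 0.65, that would be about 23 mV.

Give the reviewer your |z| and call the result a change from baseline. Mention that the benchmark has only sparse electrical support, so clamping your own cells remains the firmest check.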